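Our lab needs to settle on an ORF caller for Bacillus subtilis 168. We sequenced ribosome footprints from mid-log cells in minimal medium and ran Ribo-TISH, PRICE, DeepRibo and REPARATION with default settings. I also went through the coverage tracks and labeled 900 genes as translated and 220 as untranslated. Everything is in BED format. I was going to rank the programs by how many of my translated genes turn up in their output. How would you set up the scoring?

Your definition of a match could decide the ranking. Ribo-TISH and PRICE often predict short ORFs nested in bacterial genes, and crediting any overlap can exaggerate sensitivity by around an order of magnitude. Matching stops won't help, because in-frame fragments end where their genes end.

1. For each caller, use coding-region coordinates and run `bedtools intersect -u -s -f 0.7 -r -a translated.bed -b predictions.bed | wc -l`. Divide by 900. This main score requires 70% coverage in both directions.

2. Repeat at `-f 0.01` and `-f 0.9`, and tabulate all three scores. The 70% cutoff is only a convention, so see how much it matters in your data.

3. Where scores plunge, examine the genes matched only at 1% in a genome browser for internal fragments or overlapping neighbors.

4. If frame matters, additionally require that the overlapping prediction shares the gene's stop.

5. Score the 220 untranslated genes identically. The unmatched fraction is specificity, which exposes indiscriminate calling. Leave predictions outside your labels unscored.

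Favor a caller with good sensitivity and specificity at 70%, bearing in mind that this does not verify exact starts.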